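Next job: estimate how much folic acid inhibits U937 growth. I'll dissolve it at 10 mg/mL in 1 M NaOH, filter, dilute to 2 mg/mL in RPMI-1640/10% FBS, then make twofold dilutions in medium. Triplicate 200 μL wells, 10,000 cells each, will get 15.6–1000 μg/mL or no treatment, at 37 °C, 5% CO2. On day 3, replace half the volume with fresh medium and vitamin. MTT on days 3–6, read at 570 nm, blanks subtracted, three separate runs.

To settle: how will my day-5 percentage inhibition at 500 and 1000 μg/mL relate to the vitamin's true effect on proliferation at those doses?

Your treated wells differ from the untreated ones in solvent as well as vitamin, so it is worth following the NaOH through. The 2 mg/mL intermediate is a fivefold dilution of the stock and contains 200 mM NaOH. The 1000 and 500 μg/mL wells receive 100 and 50 mM. Folic acid at those doses is only about 2.3 and 1.1 mM, so it neutralises just a few millimolar.

RPMI has about 24 mM bicarbonate, which both doses overwhelm. The freshly prepared medium will probably be above pH 10, enough to kill cells quickly. Incubator CO2 will pull that down, but by converting the hydroxide to extra bicarbonate. As rough estimates, you would still end up at pH 7.9 and 8.1, with osmolality raised by 80 and 160 mOsm/kg. The strongly alkaline intermediate will also damage serum proteins and nutrients, and the day-3 feed repeats the insult. Your untreated wells experience none of this, so it cannot cancel, and because base and vitamin are diluted together, it will look like a convincing dose response.

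Alkalinity can also alter MTT background and formazan colour. Matched cell-free blanks would help with the background, but that error is minor beside the loss of cells.

Your day-5 inhibition will greatly overstate the vitamin's effect. I would expect nearly complete inhibition at 1000 μg/mL and severe, possibly also complete, inhibition at 500, even if folic acid itself does nothing. A matched NaOH control would expose this, but cannot rescue the estimate if its cells are dead too. Remake the 10 mg/mL stock, about 23 mM, with just over two equivalents of NaOH, roughly 45–50 mM, bringing it to about pH 7.5–8. Check the pH, osmolality and clarity of the dosing media, and compare each dose with a neutral vehicle matched for added sodium and medium dilution.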